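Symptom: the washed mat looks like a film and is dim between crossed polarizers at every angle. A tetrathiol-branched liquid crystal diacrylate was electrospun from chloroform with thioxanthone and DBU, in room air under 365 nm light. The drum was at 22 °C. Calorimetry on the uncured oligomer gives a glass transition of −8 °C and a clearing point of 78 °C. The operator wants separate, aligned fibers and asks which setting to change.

A quick diagnosis would blame excess warmth and call for a chiller. That overlooks the cure. These fibers stay soft until they crosslink, and undercured material merges, relaxes or dissolves in the wash. Cooling slows flow, but it also slows the reaction that ends the flow.

Suspect slow gelation first. Bring the drum surface to about 50 °C with an infrared lamp, leaving the chamber near 26 °C. This is comfortably below your clearing point. Warmth probably speeds propagation, mobilizes reactive ends and weakens oxygen inhibition enough to outweigh the extra flow.

Check that the light delivers about 0.4 W/cm² and that the solution holds 8–16% thioxanthone and 12–20% DBU by oligomer mass. If alignment remains poor, try a shorter precursor, with more branching and a higher concentration to keep it spinnable.

To verify the fix, spin heated and unheated mats from one solution, wash them in dichloromethane, and examine both by electron and polarized microscopy. Support for heating is qualitative and limited to one chemistry, and chilling remains untested.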